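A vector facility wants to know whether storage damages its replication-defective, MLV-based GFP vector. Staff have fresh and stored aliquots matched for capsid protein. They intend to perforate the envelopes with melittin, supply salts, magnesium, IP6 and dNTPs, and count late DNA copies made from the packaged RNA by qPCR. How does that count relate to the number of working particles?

After background subtraction, copies ≈ N × p × r, where N counts competent cores, p is their chance of reaching the amplicon, and r is DNA recovery. Comparing N requires p to be well above zero. For permeabilized MLV, IP6 and dNTPs leave p small without millimolar ribonucleotides, so even good aliquots look damaged. Therefore, include 6.7 mM neutralized ATP or CTP throughout. GTP, UTP or surplus IP6 preserves cores but leaves p low, so stability cannot stand in for activity. The evidence covers one buffer system, so verify this by omitting the supplement from a fresh aliquot.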